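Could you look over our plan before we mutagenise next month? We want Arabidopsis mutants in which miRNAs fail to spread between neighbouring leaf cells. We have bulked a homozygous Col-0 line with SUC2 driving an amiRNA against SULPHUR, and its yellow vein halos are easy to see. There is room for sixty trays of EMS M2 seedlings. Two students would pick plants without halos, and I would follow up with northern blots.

Change the promoter before treating any seed. Your halos partly come from RNA that enters the phloem through primary plasmodesmata and unloads in young leaves. Your students could pass over mutants with substantial defects in secondary plasmodesmata.

1. Build an ATML1 version. Epidermal amiRNA must cross secondary plasmodesmata to bleach the green mesophyll. Select a fertile, single-locus line with clearly pale blades.
2. Verify that CA1-driven P19, which captures small RNA duplexes in mesophyll, lessens bleaching and that a binding-defective control does not.
3. Train the students to pick partly regreened blades, as complete rescue is unlikely. Compare the chlorotic fraction of each rosette with the parent's.
4. When a northern signal is weak, measure mesophyll amiRNA divided by epidermal amiRNA. Keep the candidate if this is below the parental value.
5. Require normal AGO1 loading, and favour plants whose target stays silenced in epidermis while recovering in whole leaves.

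This design has a short track record, so cross your hits into the SUC2 line for comparison. Test carboxyfluorescein movement across the leaf too, because they may affect general trafficking.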